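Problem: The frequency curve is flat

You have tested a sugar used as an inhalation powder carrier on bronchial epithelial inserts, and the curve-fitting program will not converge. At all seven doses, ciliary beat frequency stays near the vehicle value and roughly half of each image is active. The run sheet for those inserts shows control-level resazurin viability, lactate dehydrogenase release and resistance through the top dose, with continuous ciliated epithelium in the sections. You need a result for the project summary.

Likely cause: The carrier has no detectable effect over this range, so the program has no transition to fit.

A flat curve deserves suspicion when upper doses destroy the epithelium. Residual movement can then sustain both apparent frequency and active area, which are computed from the same changes in pixel intensity. Your run sheet rules that out, since independent assays and histology show healthy tissue at the highest exposure. Take the video results at face value.

Action: Apply your routine field check, requiring active area above background and recognizable beating. Average the fields for each insert, then calculate each dose's difference from its matched vehicle, with a confidence interval, for both readouts. Keep all seven doses and plot the points without a sigmoid.

If the intervals exclude a change large enough to matter, report the top dose as the highest tested no-effect dose. If they are wide, say how large an effect remains possible. Do not extrapolate a half-maximal dose, and include the tissue health results in the summary.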